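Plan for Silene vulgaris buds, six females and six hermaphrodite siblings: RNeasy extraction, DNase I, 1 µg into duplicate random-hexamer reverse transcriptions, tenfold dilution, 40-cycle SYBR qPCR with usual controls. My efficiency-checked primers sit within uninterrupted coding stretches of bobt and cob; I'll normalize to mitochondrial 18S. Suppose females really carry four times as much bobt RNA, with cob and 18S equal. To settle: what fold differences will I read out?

Let's follow the molecules. Random hexamers copy mitochondrial messages and rRNA without needing poly(A) tails, so all three targets are represented. Four times as much bobt RNA should give four times as much cDNA, and the tenfold dilution preserves that ratio.

Since our amplicons span no introns, surviving mitochondrial DNA would amplify just like cDNA. How much would matter? If DNA contributed as much signal as the hermaphrodites' bobt RNA, equally in both sexes, we would read (4 + 1)/(1 + 1), or 2.5-fold. At 3% of that signal, we would read about 3.9-fold. After column purification and DNase, a transcribed mitochondrial gene should normally be nearer the second case or better. Our usual no-RT controls measure this directly, and a gap of five cycles or more for hermaphrodite bobt makes it negligible. A stray signal near cycle 38 would mean little beside samples in the twenties.

We should also remember that bobt is chimeric and shares sequence with atp1. A primer pair lying wholly within shared sequence could count abundant atp1 RNA and pull the difference towards one. However, that requires both primers to match the parent gene, and nothing here suggests they do. A quick sequence comparison confirms that the pair spans a chimeric junction or uses unique sequence.

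Finally, mitochondrial 18S will come up much earlier than either message. That matters only if it falls outside our standard curve or disturbs the baseline, in which case we dilute all samples further for that assay.

We should read about fourfold for bobt and about onefold for cob, females relative to hermaphrodites. With efficiencies near 100%, normalized bobt will come up about two cycles earlier in females, while cob will show no shift.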